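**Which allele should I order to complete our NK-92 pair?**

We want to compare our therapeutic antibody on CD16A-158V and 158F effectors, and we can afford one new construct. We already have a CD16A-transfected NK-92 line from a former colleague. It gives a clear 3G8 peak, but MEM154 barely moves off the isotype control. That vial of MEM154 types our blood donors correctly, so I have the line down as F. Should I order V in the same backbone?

**Best answer:** Hold the order, because you may already own V. NK-92 transfectants expressing 158V can be clearly 3G8-positive yet stain weakly with MEM154, probably because they carry far less receptor than primary NK cells. Your donors only show that the reagent works on receptor-rich cells. You could end up comparing V with V.

Sequence the line's amplified CD16A cDNA across residues 48 and 158. Include a control without reverse transcriptase, plus parental cells, since NK-92 retains endogenous FCGR3A. Treat residue 158 as undetermined until then, and afterward order whichever variant you lack.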